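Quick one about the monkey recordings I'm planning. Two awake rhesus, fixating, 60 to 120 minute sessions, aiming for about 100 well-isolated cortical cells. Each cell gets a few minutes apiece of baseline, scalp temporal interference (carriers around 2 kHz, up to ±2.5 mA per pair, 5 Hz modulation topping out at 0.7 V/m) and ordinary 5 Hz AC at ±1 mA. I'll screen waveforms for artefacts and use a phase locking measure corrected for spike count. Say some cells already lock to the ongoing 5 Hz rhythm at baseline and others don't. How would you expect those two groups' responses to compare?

The number that stands out is 0.7 V/m. Even at low frequency, that polarises a cell body by only a tenth of a millivolt or two, roughly, and neurons recover just part of an envelope carried at 2 kHz. So you have a weak 5 Hz input competing with the brain's own rhythm, with no fixed phase relationship between them.

I'd therefore expect the already locked cells mostly to become less rhythmic under temporal interference. It can pull spikes away from their preferred phase, but will seldom be strong enough to impose a new one. The unlocked cells have no locking to lose, so most should stay put, with a few becoming weakly entrained. Mean firing rates should change little in either group.

Since each cell goes through successive blocks, could one block's effect linger into the next? It would have to last for a good fraction of several minutes to matter. Membrane polarisation decays in tens of milliseconds and entrainment within a few cycles, while lasting aftereffects are mainly associated with longer stimulation. Carryover is unlikely to change the pattern with blocks this short and fields this weak.

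Ordinary AC needs no demodulation, so it should be the stronger drive despite the lower current. Expect it to entrain more of the unlocked cells, and to take over the timing of some locked cells that temporal interference only desynchronises.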